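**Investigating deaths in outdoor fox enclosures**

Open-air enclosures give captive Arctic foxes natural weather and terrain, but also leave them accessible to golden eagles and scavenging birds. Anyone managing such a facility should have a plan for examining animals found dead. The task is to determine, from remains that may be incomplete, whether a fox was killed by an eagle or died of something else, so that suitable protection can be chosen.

The examination must extend beyond the skull. Although eagles reportedly pierce the skull in hoofed prey and other foxes, some captive Arctic foxes they kill bear punctures only farther back, over the neck and shoulders. These are probably talon wounds, and they can persist after extensive feeding.

Retrieve the body without delay, since the greater part can be consumed within about four hours. Record whether the jaws are closed, open them, and preserve any feathers separately for identification. Some eagle kills have feathers in the mouth even when reduced to fragments. Finally, reflect the skin from the back of the neck and shoulders and inspect for punctures and adjacent trauma.

Interpret each sign according to what it can show. Feathers invite further investigation, but their origin is uncertain and they do not prove a kill. Their absence excludes nothing, and even talon marks can be lacking on a carcass picked clean. Attribute a death to an eagle when wounds, tracks or camera images support it, and choose protection on the basis of those cases.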